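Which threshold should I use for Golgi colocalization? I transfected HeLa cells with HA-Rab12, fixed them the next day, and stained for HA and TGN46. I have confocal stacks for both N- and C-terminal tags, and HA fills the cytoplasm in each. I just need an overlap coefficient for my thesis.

Prepare new coverslips and remove the cytosol before fixing. With either tag, fixation traps soluble Rab12 that conceals the Golgi pool, making any threshold misleading.

Wash live cells twice in cold buffer (110 mM potassium acetate, 20 mM HEPES pH 7.2, 2 mM magnesium acetate). Add 40 µg/mL digitonin in buffer for 5 minutes on ice. Rinse, soak for 5 minutes in 5× buffer, rinse, then fix. Your coefficient will describe only extraction-resistant protein.

Labs report mixed results, so compare unextracted cells and check that TGN46 keeps its shape.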